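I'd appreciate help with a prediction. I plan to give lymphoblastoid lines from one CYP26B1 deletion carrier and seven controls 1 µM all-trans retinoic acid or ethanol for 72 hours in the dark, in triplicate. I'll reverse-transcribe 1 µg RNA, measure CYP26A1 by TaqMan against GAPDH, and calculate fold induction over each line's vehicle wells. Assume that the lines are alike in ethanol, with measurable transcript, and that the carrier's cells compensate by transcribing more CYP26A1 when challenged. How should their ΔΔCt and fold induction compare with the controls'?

I'll start with the arithmetic. For each line, ΔCt is the CYP26A1 Ct minus the GAPDH Ct, and ΔΔCt is the retinoic acid ΔCt minus the ethanol ΔCt. More transcript means an earlier Ct, so stronger induction makes ΔΔCt more negative.

What else could differ between the things I'm dividing? Fold induction can mislead when baselines differ or sit at the detection limit, but here they are alike and measurable. Stable differences in GAPDH between lines cancel against each line's own vehicle wells. A GAPDH response to three days of retinoic acid would not cancel within a line, although a shared response would drop out of the comparison between carrier and controls. To hide a twofold compensation, GAPDH would have to rise about twofold more in the carrier specifically. I see no reason to expect that, and with equal RNA input it would show as roughly a one-cycle shift in the raw GAPDH values.

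I also wonder whether the cells see the same exposure. With less CYP26B1, the carrier might clear retinoic acid more slowly, while extra CYP26A1 would speed clearance and could eventually damp its own induction. To reverse the result, the carrier would have to exhaust the ligand well before the controls did. Starting from 1 µM, far above what the receptors need, that seems unlikely, and slower clearance would only reinforce the expected direction.

So I expect the carrier to have a more negative ΔΔCt and a larger fold induction, calculated as 2 to the power of minus ΔΔCt. For illustration, if controls give −3, or eightfold, a carrier making twice as much transcript would give −4, or sixteenfold. I would compare the carrier's mean ΔΔCt with the spread of the seven control means, remembering that its triplicates still represent one person.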